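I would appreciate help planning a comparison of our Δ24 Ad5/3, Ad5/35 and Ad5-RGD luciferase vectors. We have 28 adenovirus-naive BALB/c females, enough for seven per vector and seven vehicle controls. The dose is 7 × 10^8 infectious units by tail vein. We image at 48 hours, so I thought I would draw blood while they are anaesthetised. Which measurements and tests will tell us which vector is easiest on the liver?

The most important change is to bleed all four groups at 12 hours as well as at 48. Capsids can rapidly kill Kupffer cells, the macrophages of the liver, and the associated enzyme rise may be over by imaging day. You still need the later draw, because injury linked to viral gene expression can be serious. A normal result at either time alone does not show safety.

1. Pilot 6, 12, 24, 48 and 72 hours against vehicle in additional mice, staggering draws to respect blood volume limits. Labs disagree about late injury, and the evidence for 12 hours is slim. Adjust the times if needed, but retain an early and a late sample.
2. Write down each preparation's physical particle dose. The same infectious dose can deliver different amounts of capsid.
3. Agree on humane endpoints beforehand. Look for lethargy, prostration and bluish extremities 10–30 minutes after injection, as these pass quickly, and continue observations and weighing through 72 hours.
4. Assay ALT and AST for hepatocyte injury at both bleeds, plus LDH as a nonspecific sign of Kupffer cell death. Early ALT may look similar across your vectors.
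5. Treat imaging as a separate readout. A few-fold difference in light output is not a toxicity ranking.
6. Run one-way ANOVA for each enzyme at each time. Use Tukey's test to compare vectors, or Dunnett's for comparisons with vehicle.
7. See whether the chemistry agrees with signs and weights. If you can add animals, confirm Kupffer cell depletion by flow cytometry at 12 hours.

Your vectors may produce only an early rise in BALB/c mice. Do not extend that to other backbones, higher doses, toxic transgenes, repeat injections or other strains such as C57BL/6, whose Kupffer cells take up less virus. Human adenoviruses also replicate poorly in mice, so a clean late panel cannot establish safety in patients.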